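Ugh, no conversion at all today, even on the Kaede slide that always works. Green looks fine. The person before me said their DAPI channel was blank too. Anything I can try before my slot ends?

The 405 light almost certainly isn't reaching the sample, since both DAPI and Kaede conversion depend on it. Your best chance is that the laser is off or in standby. Check that it's enabled in the software's laser panel, as well as ticked in your conversion settings, and look at its key switch and status light, since it often has its own power supply. Give it a few minutes to warm up if it was off.

Next, try a live scan of the Kaede slide with only 405 at moderate power and the transmitted light detector on. If you get an image, light is arriving, so check the dichroic and the bleach settings, including power, region and iterations. Zooming in and scanning with 405 for 10 to 30 seconds will bypass the bleach routine, and you can then check for red with 561. If there's no transmitted image with 405 but there is with 488, reload a configuration that used to work, which should restore the shutter and beam splitter settings. Don't look for the beam by eye or open any covers.

If it's still dead, message the facility staff now and mention the blank DAPI channel. One full restart in the approved order is worthwhile if you have about fifteen minutes, but save your data first. Beyond that, it's probably a laser, shutter or fibre fault that they'll need to fix.

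You may still rescue the session with the widefield lamp and DAPI cube, which convert Kaede well and also work for Dendra2. Close the field diaphragm to restrict the area, expose for about 10 seconds, check the red and repeat as needed, allowing up to a minute or two. You'll get a patch of cells.

For single cells, if your samples are Dendra2, try primed conversion, which uses blue and red light together in place of 405. With an objective of about NA 1.3, scan a 4 to 5 µm circle in a shallow cell at top speed for up to a minute, with 473 or 488 at about 0.2% and 635 or 640 at full power simultaneously. Outputs vary, so try a spare sample and check side views. Don't expect this to work on Kaede. Otherwise, convert on another confocal or rebook. In the meantime, keep your samples in the dark, and cooler if you need to slow embryo development.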